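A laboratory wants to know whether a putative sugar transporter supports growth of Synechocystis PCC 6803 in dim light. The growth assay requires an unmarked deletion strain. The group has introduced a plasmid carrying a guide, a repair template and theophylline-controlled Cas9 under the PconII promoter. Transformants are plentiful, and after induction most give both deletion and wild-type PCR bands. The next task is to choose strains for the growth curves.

The usual design keeps Cas9 expression minimal to protect transformants, but it can leave too little to edit roughly twenty chromosome copies. Remaining wild-type copies could then mask a growth defect. Rebuild with a strong promoter and a tight switch: Ptrc, its 5′ untranslated region, the constant region, riboswitch B and untagged Cas9, in that order. Induce on 0.25 mM theophylline and keep colonies lacking the wild-type band. Before measuring growth, remove the vector on nickel, having included PnrsB driving LVA-tagged MazF to kill cells that retain it.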